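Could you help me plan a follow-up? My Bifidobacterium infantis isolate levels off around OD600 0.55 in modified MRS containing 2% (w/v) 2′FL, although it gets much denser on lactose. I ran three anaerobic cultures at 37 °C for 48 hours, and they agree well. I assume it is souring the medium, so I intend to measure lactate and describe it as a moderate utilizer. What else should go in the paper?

Vary the 2′FL first. More sugar can give less biomass, and your isolate might grow nearly twice as dense at a lower concentration. A lactate assay cannot reveal that, because product levels need not track biomass.

Prepare 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2% without altering medium strength or inoculum. Include a known utilizer and controls with lactose and with no sugar. Follow three biological replicates for about 72 hours, as growth sometimes resumes after a pause.

Find the concentration with the highest blank-corrected final OD and verify it independently. Publish that peak beside the 2% value, give the shortfall as 1 − (OD at 2% / peak OD), and say whether "moderate" still fits.

If yield rises and stays flat, an acid or nutrient ceiling remains plausible. If it falls, a simple ceiling is insufficient. In that case, measure initial and final pH and leftover sugar, run a matching lactose series, and try another supplier's 2′FL. Such declines are sparsely documented and their cause is unknown, so let your own curve decide.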